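When is a hole a fat cell? In sections of bone grafts grown in gel, round vacancies suggest marrow fat, but some contain no fat and are probably residual gel. Counting them all exaggerates fat formation unless stains establish their identity.

Bird pathology has a similar difficulty. A vessel crammed with small Leucocytozoon parasites can look like one giant stage inside a capsule, so giant stages are overcounted and blocked vessels missed. Both errors come from letting form certify contents.

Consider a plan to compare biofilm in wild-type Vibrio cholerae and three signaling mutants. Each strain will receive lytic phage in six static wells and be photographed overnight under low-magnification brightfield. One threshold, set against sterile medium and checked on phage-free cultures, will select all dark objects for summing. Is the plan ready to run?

Nothing in it tests what a selected object is. Under such a rule, any process that makes a similar shape adds to the measurement. The equivalent of the false fat cell or false giant is here a large aggregate that needs no matrix, which deficient strains can form after lysis and wild type does not. Mutant scores would rise, concealing or even reversing their defects. Neither planned control undergoes phage lysis, so neither can be relied on to reveal this.

The plan needs a matrix-null strain grown with phage, beside untreated wells, for the full night. Measure its objects, and place a maximum area below its aggregates but above mature wild-type colonies. A limit of 0.026 mm² is one workable example, though each setup needs its own. Before freezing the setting for all strains, confirm on reserved wells that the phage-treated null scores almost nothing.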